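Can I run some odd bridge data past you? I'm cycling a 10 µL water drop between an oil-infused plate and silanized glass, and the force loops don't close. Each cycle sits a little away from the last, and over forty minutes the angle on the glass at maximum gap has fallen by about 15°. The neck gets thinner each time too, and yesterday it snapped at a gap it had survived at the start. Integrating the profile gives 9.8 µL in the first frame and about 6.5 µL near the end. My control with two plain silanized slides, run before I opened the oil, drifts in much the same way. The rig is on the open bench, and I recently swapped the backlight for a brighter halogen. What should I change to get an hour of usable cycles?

Stop the evaporation. You've lost a third of the drop, which explains the drifting loops and earlier rupture, and your oil-free control does the same.

1. Enclose the bridge in a small clear box with wet tissue, and let it equilibrate for 15 minutes before adding the drop.
2. Replace the halogen with a diffuse LED, since its heat probably speeds the loss.
3. Keep the water, plates and box at the same temperature to avoid fogging, and keep the tissue off the force sensor.
4. Hold a bridge at fixed gap for an hour, aiming for under 3% volume loss.

If it still shrinks, seal around the moving shaft or use fresh drops for shorter runs. Discard the first cycle, which often differs as the contact lines settle.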